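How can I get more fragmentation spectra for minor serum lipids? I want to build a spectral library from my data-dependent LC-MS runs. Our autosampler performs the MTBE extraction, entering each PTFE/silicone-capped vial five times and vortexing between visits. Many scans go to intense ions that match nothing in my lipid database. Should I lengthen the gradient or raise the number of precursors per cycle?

Extracts made this way usually carry polysiloxanes, because punctures fracture the PTFE and vortexed MTBE leaches the silicone beneath. These compete for scans and can suppress ionization, which extra scans cannot repair. Look for ions 74.019 Da apart in a fully processed blank. Then re-extract under plain, unbacked PTFE discs, expecting roughly a hundredfold less polysiloxane. Use a conical side-port needle, since blunt ones can core the discs. The discs do not reseal, so keep vials cold and work promptly. Count your library matches afterward, as gains are not guaranteed.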